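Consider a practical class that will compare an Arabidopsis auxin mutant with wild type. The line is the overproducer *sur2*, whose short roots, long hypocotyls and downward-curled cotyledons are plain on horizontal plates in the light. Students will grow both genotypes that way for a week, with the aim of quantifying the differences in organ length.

Rejecting these plates as too insensitive would be a mistake. That concern applies to mild auxin shortages, such as that of *wei8-1*, whose roots look nearly normal under routine conditions and become strongly defective on vertical, firmer agar after a move from dark to light. The *sur2* line has excess auxin, and its phenotype is already evident in the intended setup.

Grow the genotypes side by side on replicate horizontal plates, photograph the seedlings with a scale, and compare mean root and hypocotyl lengths. Run the class as planned.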